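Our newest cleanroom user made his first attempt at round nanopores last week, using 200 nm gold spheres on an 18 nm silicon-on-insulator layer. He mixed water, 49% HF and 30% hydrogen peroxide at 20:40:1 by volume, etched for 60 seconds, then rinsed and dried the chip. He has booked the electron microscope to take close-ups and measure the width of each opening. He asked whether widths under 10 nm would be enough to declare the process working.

I told him that width alone could pass a failed chip. His mixture contains about 160 mM peroxide, enough for the spheres to plow sideways through the film. Such cuts are also under 10 nm wide, though they may stretch for micrometers beyond a close-up. Having far more HF than peroxide, the usual safeguard in bulk silicon, does not prevent this, probably because the buried oxide leaves only lateral routes.

He should begin his session zoomed out to several micrometers and look for elongated openings. Surface marks alone are inconclusive, and the better sign of a round through-pore is a circular cavity in the oxide beneath it.

Above all, he should change his proportions to 160:320:1, which preserves roughly 19 M HF and brings peroxide to 20 mM. The same etch time in a fresh 10–20 µL drop, with backside oxide protected, should yield pores of 4–5 nm by TEM. Full HF protection remains essential, as small exposures can be deadly. The working range is only loosely mapped, so any further slits warrant another twofold cut in peroxide alone.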